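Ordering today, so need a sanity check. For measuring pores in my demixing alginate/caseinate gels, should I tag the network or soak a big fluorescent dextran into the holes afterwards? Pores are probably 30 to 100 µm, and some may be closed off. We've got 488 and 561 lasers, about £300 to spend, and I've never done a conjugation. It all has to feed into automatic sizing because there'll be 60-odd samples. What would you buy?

Tag the network. Large dextran can't enter closed pores, so they would look like solid gel and your automatic sizing would miss them. You don't need a conjugation either, because rhodamine B associates with caseinate on simple mixing.

I'd buy these, checking current prices:

1. Get the smallest bottle of rhodamine B, usually a few tens of pounds, for your 561 laser.
2. Get coverslip-bottomed dishes or chambers, so you can cast and image without cutting. Eight-well slides should cover 60 samples for around £100.
3. If alginate is your continuous phase, put the remainder towards a small pack of ready-made fluorescein alginate for the 488. It is especially useful if you wash the caseinate out, as the rhodamine will largely leave too. Substitute it for about 1% of your alginate, and expect it to dim below pH 6.

For the first attempt, make a 0.1% rhodamine stock in water and add 10 µL per mL of mixture before demixing. Collect at about 575 to 650 nm. A caseinate network will be bright with dark pores, while caseinate droplets in alginate will be bright themselves. Either segments well, provided you select the right phase.

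Use a 10x or 20x objective at about 1 µm per pixel, with fields around 1 mm wide, tiling if necessary. Image at a fixed depth, ideally 100 µm or more from the glass if the signal allows. In Fiji, a light blur, Otsu threshold and Local Thickness will batch easily. Pilot your two most extreme formulations first, alongside undyed controls, and keep the time between mixing and gelling fixed because the domains coarsen. If coarsening traps droplets of the network phase inside pores, Local Thickness will treat them as walls and read small. Confirm in a z-stack that they aren't attached struts, then count them as pore space for sizing and check a few diameters by hand.

If washing spoils the contrast and labelled alginate is too expensive, buy rhodamine B isothiocyanate. Stir about 1 mg with 100 mg of caseinate at pH 9 for a few hours in the dark, dialyse, and blend it in at 5%. That suits a caseinate network. Save dextran for later, when you want to know which pores connect.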